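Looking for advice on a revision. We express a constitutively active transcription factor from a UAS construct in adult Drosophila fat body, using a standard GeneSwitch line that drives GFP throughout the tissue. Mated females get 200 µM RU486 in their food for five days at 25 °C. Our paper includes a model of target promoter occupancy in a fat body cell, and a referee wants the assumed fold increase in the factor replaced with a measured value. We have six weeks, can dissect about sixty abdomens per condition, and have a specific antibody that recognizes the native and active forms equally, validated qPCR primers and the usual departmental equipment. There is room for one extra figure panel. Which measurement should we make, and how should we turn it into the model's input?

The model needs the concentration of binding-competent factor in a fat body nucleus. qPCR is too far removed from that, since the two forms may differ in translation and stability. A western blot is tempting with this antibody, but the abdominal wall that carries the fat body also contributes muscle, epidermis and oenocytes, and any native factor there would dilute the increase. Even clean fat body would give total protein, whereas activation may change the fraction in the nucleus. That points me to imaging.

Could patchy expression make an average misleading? It could, because occupancy saturates. A moderate rise in every nucleus and a huge rise in a few can share a mean while filling very different numbers of promoters. The GFP pattern does not choose between them, since it shows where the driver works, and a different protein may be made or degraded differently.

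That is as far as I can reason. It has been found experimentally that an activated factor can accumulate in only about a quarter of fat body cells under a driver that puts GFP in all of them. How often this happens is unknown, so I need the fraction for this construct.

I would immunostain about fifteen induced and fifteen vehicle-fed females on day five, choose fat body nuclei by DAPI alone, and record each one's mean intensity at identical, unsaturated settings, subtracting background measured with control IgG. The panel would show both distributions. If the whole population shifts together, one ratio will serve. If it splits, I would set a threshold from the uninduced nuclei and report the responding fraction and the responders' fold increase, with intervals bootstrapped by fly. The model would then be run separately for responders and the remainder, and the occupancies weighted by their shares.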